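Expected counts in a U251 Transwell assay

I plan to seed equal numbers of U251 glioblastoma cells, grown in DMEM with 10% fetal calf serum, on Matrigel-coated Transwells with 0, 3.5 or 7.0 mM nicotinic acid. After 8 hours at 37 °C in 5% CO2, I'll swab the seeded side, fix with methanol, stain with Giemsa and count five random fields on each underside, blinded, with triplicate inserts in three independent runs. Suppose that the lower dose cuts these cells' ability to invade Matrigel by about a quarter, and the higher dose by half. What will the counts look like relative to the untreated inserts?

A cell reaches the underside of a Matrigel-coated insert only by working through the matrix and squeezing through a pore. Swabbing removes those left on top, so with equal seeding the stained count is roughly proportional to the fraction that invaded. Eight hours is well short of a U251 doubling time, roughly a day, so differences in proliferation contribute little.

Cell death would also lower the count, but to rival these effects it would have to disable a quarter to half of the cells within those eight hours. Nicotinic acid is a vitamin of low cytotoxicity, and such rapid killing is unlikely at 3.5 to 7.0 mM in buffered medium.

The counts should therefore fall stepwise with dose, to about 75% of the untreated value at 3.5 mM and about 50% at 7.0 mM. If untreated inserts averaged 100 cells per field, you would see about 75 and 50. Individual fields will scatter and may overlap between neighbouring doses, but the means, normalised within each run, should show that order.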